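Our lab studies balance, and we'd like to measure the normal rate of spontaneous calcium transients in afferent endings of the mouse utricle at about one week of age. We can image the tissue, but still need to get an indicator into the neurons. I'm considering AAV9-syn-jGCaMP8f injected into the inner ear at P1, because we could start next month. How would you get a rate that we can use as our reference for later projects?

The natural first move is to inject the newer sensor and count whatever flashes. In cochlear afferents of live, pre-hearing mice, however, that gives about one-tenth the detections of transgenic GCaMP6, judging loosely across lines. Poor expression burying small events is the front-running explanation, without proof so far. Whether utricular endings share the gap is unknown, so check before committing.

Obtain Snap25-GCaMP6s pups and confirm that your endings are labelled. Image a few alongside injected pups, keeping age and settings the same. Plot each ending's event rate against its baseline brightness and noise, and score the recordings both with and without a 200 ms minimum duration, which might remove fast events.

If the rates match, and any extra events rise clearly out of the noise, the virus is reasonable with that analysis. A gap only among faint endings suggests improving the labelling. A gap among bright ones means you need controls for injection and strain. Until the virus passes that check, take your reference rate from the transgenic.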